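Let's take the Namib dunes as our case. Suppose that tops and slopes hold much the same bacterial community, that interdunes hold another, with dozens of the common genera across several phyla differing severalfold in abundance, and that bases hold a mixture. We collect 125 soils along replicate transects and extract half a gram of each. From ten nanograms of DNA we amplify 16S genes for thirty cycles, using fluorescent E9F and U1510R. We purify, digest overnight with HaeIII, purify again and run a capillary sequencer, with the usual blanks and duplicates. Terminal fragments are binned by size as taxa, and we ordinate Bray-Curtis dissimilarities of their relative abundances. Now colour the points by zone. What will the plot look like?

We will see two main clouds separated along the first axis, with tops and slopes intermingled in one and interdunes in the other. The bases will lie between them, each nearer to whichever community contributes more of its DNA.

The separation arises because different bacteria often have their first HaeIII site at different distances from the labelled primer. When common genera change severalfold in abundance, their peaks change too, and Bray-Curtis dissimilarity is driven mainly by these large peaks. Tops and slopes give much the same profile, so only local patchiness and measurement noise distinguish their points. A base sample contains both sets of peaks at intermediate heights.

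We might wonder whether unrelated genera sharing a fragment length could erase the contrast. For that to happen, increases and decreases would have to cancel in nearly every important bin. With dozens of common genera changing across several phyla, some will cancel, but plenty of differences will remain. Shared fragments limit our ability to name the organisms behind a peak while leaving the overall pattern visible.

If the bases are all mixed in similar proportions, we will find them gathered in a middle cloud. If their proportions vary widely, they will form a bridge from the dune samples to the interdunes.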